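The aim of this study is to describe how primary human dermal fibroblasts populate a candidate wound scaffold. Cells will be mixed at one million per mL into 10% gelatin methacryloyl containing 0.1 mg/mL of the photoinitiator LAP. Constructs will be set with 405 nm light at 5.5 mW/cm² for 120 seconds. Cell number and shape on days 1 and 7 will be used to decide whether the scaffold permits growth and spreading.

The fibroblasts will be present while LAP is illuminated. In human and mouse pancreatic stellate cells, this exposure stops proliferation and kills cells, and pretreatment with the antioxidant N-acetylcysteine (NAC) improves survival at one week. Whether either finding extends to skin fibroblasts is an open question. If they share the sensitivity, counts and shapes alone could lead us to reject a suitable scaffold because of how it was cured. The following comparison will therefore precede the main analysis.

1. We will prepare 1 M NAC in water at 163 mg/mL and adjust it to pH 7 with sodium hydroxide.
2. Each donor's culture will be split. Half will spend two hours at 37 °C in medium with 5 mM NAC, and half in medium alone.
3. Both halves will be washed three times with phosphate-buffered saline, detached, pelleted, embedded and promptly cured. All constructs will then receive ordinary medium.
4. Separate constructs will be stained for live and dead cells on days 1 and 7.
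5. We will compare viability, live cell number and the shape of living cells within each donor. All three are needed, because a damaged cell can stain as alive yet never divide.

If both groups do poorly, we will compare four conditions without gel: no exposure, light only, LAP only, and LAP with light. Harm confined to the combination will lead us to try prompt washing, gentler curing or a gel set without light, and then repeat the comparison. Normal survival and growth in all four will direct attention to the scaffold or our handling.

If NAC improves survival, growth or spreading, we will adopt it for all constructs and confirm that pretreated fibroblasts still show the behavior needed for wound repair. If both groups do equally well, the study will proceed without NAC.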